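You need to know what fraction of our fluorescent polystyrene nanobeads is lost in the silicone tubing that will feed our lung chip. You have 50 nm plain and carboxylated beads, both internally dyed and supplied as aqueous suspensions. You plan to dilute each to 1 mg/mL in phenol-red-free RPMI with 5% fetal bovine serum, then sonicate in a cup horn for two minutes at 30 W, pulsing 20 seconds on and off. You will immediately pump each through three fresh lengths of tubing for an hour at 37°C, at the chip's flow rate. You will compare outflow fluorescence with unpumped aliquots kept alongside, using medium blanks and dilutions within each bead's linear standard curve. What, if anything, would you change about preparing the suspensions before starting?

Start with how much surface you are putting into the medium. At 1 mg/mL, 50 nm polystyrene beads offer about a tenth of a square metre per millilitre. Coating that takes roughly 0.3 mg of protein, and 5% serum supplies about 2 mg, so there is several times more than you need.

That matters because the salt in RPMI screens the charges keeping the beads apart, leaving protein to stabilise them. Does it arrive in time? At around ten trillion beads per millilitre, each bead meets another about every hundredth of a second. Enough albumin to cover it arrives in about a millisecond. With ordinary prompt mixing, coating should win, although the plain beads probably have less margin.

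Next comes the worry that sonication cooks the serum. Thirty watts for two minutes is at most 3,600 joules. That would be disastrous delivered directly into a few millilitres, but a cup horn shares it with the surrounding water. A couple of hundred millilitres would warm by about four degrees, and the pauses let the sample shed heat. Starting at room temperature, you should remain far below albumin's denaturation temperature. There is also no immersed tip to shed metal.

Could something else masquerade as tubing loss? Single beads this small settle well under a micrometre an hour, so even modest clusters will stay suspended. Internal dye should largely remain within glassy polystyrene at 37°C. Your unpumped aliquots account for fading and ordinary container losses, while the blanks and standard curves handle serum background and optical nonlinearity. The tubing wall could saturate at this dose, but that makes the fraction specific to your concentration and duration without making it wrong.

I would leave the preparation unchanged and start. My one check would be to size each suspension by dynamic light scattering after sonication and after the hour, since fluorescence alone will not reveal clustering. I am fairly confident that both will be stable enough to give you a meaningful loss fraction.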